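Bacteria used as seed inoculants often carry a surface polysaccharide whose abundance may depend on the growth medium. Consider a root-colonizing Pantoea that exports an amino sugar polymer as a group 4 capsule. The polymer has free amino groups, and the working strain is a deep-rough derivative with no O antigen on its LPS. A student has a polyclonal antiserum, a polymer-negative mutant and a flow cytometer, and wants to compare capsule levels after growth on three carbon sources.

Fix the cells before any washing or staining. Pellet once, gently, resuspend at 2 × 10^7 cells/mL in PBS containing 0.5% formalin, and agitate overnight at room temperature. Live staining can be weak and erratic, probably because handling strips loose capsule, and fixing afterward cannot restore it. Although aldehydes react with amino groups, polyclonal binding can survive, and that very reaction probably cross-links the capsule in place. Since the evidence covers only one polymer, first compare live and fixed portions of several cultures, including polymer-negative cells and preimmune serum.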